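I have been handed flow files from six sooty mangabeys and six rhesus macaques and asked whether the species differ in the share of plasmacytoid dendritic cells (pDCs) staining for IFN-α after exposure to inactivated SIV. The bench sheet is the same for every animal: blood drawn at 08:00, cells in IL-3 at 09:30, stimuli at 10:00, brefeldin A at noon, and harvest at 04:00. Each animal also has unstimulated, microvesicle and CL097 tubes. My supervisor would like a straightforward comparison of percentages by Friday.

Intracellular staining shows only the cytokine that a cell has kept, so I need to know when secretion was stopped. Mangabey IFN-α expression rises quickly and subsides before macaque expression does. Had these cultures run for 8 hours before the inhibitor went in, many mangabey responders could look blank. Blood left standing for hours might also have responded poorly.

The sheet settles both points. Stimulation at 10:00 and brefeldin A at noon make a 2-hour interval, early enough to catch the burst. The 90 minutes after the draw is about what isolation takes. I have no timing problem to chase, and the ordinary analysis applies.

First, I will check compensation and acquisition quality, then exclude debris, doublets and dead cells. I will select lineage-negative, HLA-DR-positive cells and take the CD11c-negative, CD123-positive population as pDCs, noting how many events each file provides.

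Next, I will set the IFN-α gate on each animal's unstimulated tube and carry it across that animal's other tubes. Both negative controls should sit below 2%. CL097 should make roughly half the pDCs positive in either species, and I will flag any animal whose controls fail.

Then I will divide IFN-α-positive pDCs by all pDCs and multiply by 100, listing the virus result beside its background. I will plot every animal, since mangabeys vary widely, and give the difference between species with a confidence interval, counting each animal once.

If the mangabeys come out lower, I will report that fewer of their pDCs stained positive under these conditions. An overnight percentage reflects both the strength and the length of a response, so I will make no claim about a signaling defect. Nothing on this sheet calls for new blood or a repeat run, and my supervisor can have the comparison as requested.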